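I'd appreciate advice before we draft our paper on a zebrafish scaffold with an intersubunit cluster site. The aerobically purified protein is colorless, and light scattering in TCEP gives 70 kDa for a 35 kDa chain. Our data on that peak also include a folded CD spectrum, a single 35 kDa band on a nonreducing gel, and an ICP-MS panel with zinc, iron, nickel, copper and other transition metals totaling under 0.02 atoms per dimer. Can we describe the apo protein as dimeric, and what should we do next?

Yes, you can call it an apo dimer under your conditions. That reading becomes unsafe when lack of color is the only evidence that the site is empty. Zinc or a similar contaminant can hold two subunits together through their cluster ligands, and one then needs strong chelation, a ligand mutant and reconstitution to find the real starting state.

Your ICP-MS result settles this concern. A bridge would require about one metal per dimer, and you have enough for at most one dimer in fifty. The TCEP and the gel also argue against a disulfide. Overnight stripping would have essentially nothing to remove.

I would proceed as follows.

1. Report the solution mass with the protein concentration and buffer, and put the metal analysis beside it.

2. Load the existing preparation with cluster anaerobically, then desalt it.

3. Promptly measure its size, iron and acid-labile sulfide to establish the loaded state.

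Use a preformed dimer that accepts a cluster as your working model, and state that it describes the purified protein in vitro.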